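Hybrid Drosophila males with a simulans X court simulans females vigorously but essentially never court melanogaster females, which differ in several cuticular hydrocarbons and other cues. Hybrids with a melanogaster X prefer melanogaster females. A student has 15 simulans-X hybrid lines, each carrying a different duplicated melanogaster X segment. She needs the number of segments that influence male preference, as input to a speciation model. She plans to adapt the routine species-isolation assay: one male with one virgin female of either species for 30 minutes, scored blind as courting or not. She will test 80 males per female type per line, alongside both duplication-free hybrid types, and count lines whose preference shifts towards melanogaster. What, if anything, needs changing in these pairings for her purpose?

The model needs the number of segments that influence preference, so I need to know whether a segment with a real effect would change this score. Blind scoring and both duplication-free controls cover bias and define the endpoints. Eighty males give a standard error of about eight percentage points on a difference near 50%, which is adequate for moderate shifts.

But these males start nowhere near 50%. They essentially never court melanogaster females, which differ in several cues, and any one of those might suffice for rejection. Suppose a segment multiplies the odds of courting by five. From an illustrative baseline of one in a thousand, I would expect 0.4 courting males out of 80, and would usually see none. From a baseline of 30%, the same effect gives 68%, which is hard to miss. The melanogaster-X control shows that a whole chromosome can overcome rejection, but it cannot tell me that one segment can, especially with the simulans X still present.

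Could the simulans pairings reveal the shift instead? Thirty minutes gives a vigorous male many chances to start, so even a considerably less interested one will probably score as courting. Recording latency would help there, but would miss a segment that only weakens aversion to melanogaster cues. Doubling the sample would still leave me comparing counts near zero. The assay therefore risks counting only segments strong enough to break the barrier alone, making a trait with many contributors look simple to the model.

I need a female that these males reject only partly. Simulans females perfumed with melanogaster cuticular extract should provide that, because the deterrent can be diluted while the other cues stay attractive. This would still miss segments acting only on nonchemical cues, so the melanogaster pairings remain useful and the total remains a minimum.

I would keep both existing pairings and add perfumed simulans females, with the ordinary simulans females sham-treated for comparison. She should first titrate the extract until roughly a third of duplication-free simulans-X males court, then test all 15 lines at that dose. The number shifting towards melanogaster relative to that control should enter the model as a lower bound.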